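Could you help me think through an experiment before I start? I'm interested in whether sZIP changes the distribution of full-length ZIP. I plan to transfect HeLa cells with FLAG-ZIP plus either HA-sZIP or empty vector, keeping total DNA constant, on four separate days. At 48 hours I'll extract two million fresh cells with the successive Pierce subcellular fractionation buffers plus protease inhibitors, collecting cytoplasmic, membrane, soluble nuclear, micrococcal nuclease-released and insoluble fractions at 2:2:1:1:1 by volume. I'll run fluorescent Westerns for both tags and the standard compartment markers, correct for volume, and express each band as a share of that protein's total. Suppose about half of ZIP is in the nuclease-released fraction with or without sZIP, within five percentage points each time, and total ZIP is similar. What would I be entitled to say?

Let's start with what a band measures: the amount of tagged ZIP that leaves the cells at a given extraction step. Separate tags distinguish ZIP from sZIP, and correcting for volume makes the shares comparable. Because we also keep the insoluble fraction, ZIP cannot disappear into a discarded pellet.

Could we get that nuclease-released signal without any chromatin association? Some soluble nuclear protein can carry over or leach out during another incubation. To account for half of all ZIP, though, that would need to be substantial, and we should see the soluble nuclear marker spilling over too. If that marker separates properly and histones appear after digestion, chromatin association is the reasonable reading. A mock digestion would show nuclease dependence directly.

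Could a real effect be hidden because sZIP is missing from the cells making ZIP? Plasmids transfected together mostly enter the same cells, and the HA blot checks expression, so serious dilution is unlikely. If sZIP stripped a large part of ZIP from chromatin, we would see that share fall and another rise. Agreement within five points on four days argues against such a shift.

So, with the markers behaving and sZIP expressed, we can say that about half of FLAG-ZIP is recovered in the chromatin-associated fraction, and that sZIP does not appreciably change this share or total ZIP at 48 hours in HeLa cells. If the other fractions also match, that extends to its overall distribution among them. The claim concerns bulk distribution at these expression levels, and leaves open small shifts or changes at individual genomic sites.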